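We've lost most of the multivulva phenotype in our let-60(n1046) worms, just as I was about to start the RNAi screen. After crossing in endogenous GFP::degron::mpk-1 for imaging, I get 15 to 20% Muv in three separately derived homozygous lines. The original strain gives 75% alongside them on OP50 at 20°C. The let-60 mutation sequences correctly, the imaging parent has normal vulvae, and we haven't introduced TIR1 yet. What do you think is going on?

Most likely the tag makes mpk-1 hypomorphic. A degron fusion can lower a protein's level or activity even without TIR1 or auxin. MPK-1 acts downstream of LET-60, and a partial loss can suppress Muv while leaving normal vulval induction intact, as in your imaging parent. Three lines agreeing fits that, though a linked variant from the imaging parent remains possible.

- Cross back to your n1046 strain and compare homozygous tagged and untagged descendants, scoring about 100 each. Muv returning only without the tag implicates that locus.
- Blot stage-matched tagged and untagged larvae with an antibody against total ERK, since anti-GFP misses the untagged protein. Normal levels wouldn't exclude reduced activity.
- To separate the tag from a linked modifier, remove it by CRISPR or test an independent insertion.
- If you need tagged MPK-1, try the other terminus, a longer linker or split GFP, then recheck Muv.

I'd screen in the original strain, since suppression in the tagged lines might depend on the tag, and image hits afterwards. First check its baseline on HT115 with empty vector, since diet affects penetrance, and include mpk-1 RNAi as a positive control.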